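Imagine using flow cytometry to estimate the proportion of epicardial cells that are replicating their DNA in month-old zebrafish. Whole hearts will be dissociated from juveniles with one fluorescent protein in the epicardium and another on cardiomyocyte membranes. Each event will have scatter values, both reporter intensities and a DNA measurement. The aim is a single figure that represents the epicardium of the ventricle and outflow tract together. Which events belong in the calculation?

The natural first move is to count only events lacking the muscle colour. That assumes that the exclusion treats both regions alike.

Let the suspension contain V ventricular and O outflow tract epicardial cells, with replicating proportions p and q. The desired figure is (pV + qO)/(V + O). If a fraction f of ventricular cells shows muscle signal, and these replicate like their neighbours, exclusion instead gives

[p(1 − f)V + qO]/[(1 − f)V + O].

As f grows, the estimate slides towards the outflow tract's value.

In larvae with a myocardial membrane reporter, f is above zero, although its size and cause are unsettled. For juveniles it must be checked. A cytometer records no anatomical position, so first locate any double-positive epicardium confocally in intact month-old hearts. Then set thresholds with unlabelled and single-colour hearts.

If the epicardium lacks muscle signal and double-positive singlets are rare, exclude them. If ventricular epicardium carries it, count them, and screen a sorted aliquot for gross contamination by comparing epicardial and sarcomeric transcripts with those of cardiomyocytes.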